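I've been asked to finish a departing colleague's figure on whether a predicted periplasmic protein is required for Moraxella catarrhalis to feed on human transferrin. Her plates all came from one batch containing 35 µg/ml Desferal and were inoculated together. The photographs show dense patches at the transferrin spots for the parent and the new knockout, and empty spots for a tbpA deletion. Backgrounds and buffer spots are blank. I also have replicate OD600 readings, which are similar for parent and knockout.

Normal growth would mislead me if the chelator cleared the background yet still let cells feed at the spot without their receptor. In that case, the tbpA deletion would have a patch too. It has none on this same batch, so growth here requires the receptor. Nor do I need to worry about harsh chelation exaggerating a defect, because the knockout shows no defect.

I'll plot her readings and write that the gene is not required for receptor-mediated use of transferrin under these conditions. I have no reason to pour more plates.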